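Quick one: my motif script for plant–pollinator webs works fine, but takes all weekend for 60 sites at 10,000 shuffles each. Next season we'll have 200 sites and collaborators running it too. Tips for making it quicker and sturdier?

Run the sites in parallel first. They're independent, so eight cores should turn a weekend into roughly a night. Write one function that takes a site and saves its own result file, then call it with future.apply in R or joblib in Python. Skip sites already finished so that a crash costs very little.

Next, profile one large site. If counting dominates, replace loops over species with matrix operations or the bmotif package, and drop six-node motifs unless you need them, since they cost the most. If shuffling dominates, use vegan's compiled null models: curveball for binary webs, with burn-in and thinning, or r2dtable for visit counts. You can also cut to 1,000 shuffles, which is usually plenty for z-scores if the shuffles are nearly independent, and keep 10,000 for final p-values that are borderline or face multiple-testing correction. If that's still too slow, submit one cluster job per site.

Curveball and other swap methods build each web from the last, so correlated shuffles can make significance vary between runs. Your webs may be fine, but before cutting, run a few sites with four seeds and increase burn-in and thinning if the z-scores disagree. Independent r2dtable draws don't need this check.

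For collaborators, put paths and settings in a config file, pin package versions with renv or conda, and save each site's seed and settings with its results. Check inputs up front for duplicate species, empty rows, missing values and swapped plant and pollinator axes. Log failed sites and carry on, and flag motifs with zero null variance, whose z-scores are undefined.

Before changing anything, keep three sites' current outputs as a test. Observed counts should match exactly, and z-scores within sampling noise.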